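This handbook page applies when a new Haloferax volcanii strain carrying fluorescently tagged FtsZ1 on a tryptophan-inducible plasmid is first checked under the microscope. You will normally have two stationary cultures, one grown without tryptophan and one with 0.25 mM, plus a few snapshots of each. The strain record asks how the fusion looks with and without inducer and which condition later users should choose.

1. Reimage both cultures with identical, unsaturated settings. Stationary-phase leakage can make foci equally common in both, although uninduced foci are about ten times dimmer.
2. Record spot number, size and intensity alongside frequency, counting rings separately. Frequency alone cannot distinguish several faint uninduced spots from one large induced focus.
3. Plot mean cell intensity minus background logarithmically, including plasmid-free cells to show autofluorescence.
4. Add a labelled panel rescaled to about one tenth of the induced maximum above background, because uninduced cells may otherwise look empty.
5. Dilute the tryptophan-free culture and regrow it for 12 to 18 hours, since its spots need about 12 to clear. The strain must carry trpA, as an auxotroph's supplement already induces expression.
6. Induce parallel cultures at dilution, titrating between 0 and 0.25 mM, and image at 0, 6, 12 and 18 hours. Reduce or shorten induction if single bright foci persist, because these are probably aggregates, even at mild doses.

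Enter your own ratio and timing in the record. These guide values come from one fusion, and aggregation has not been confirmed biochemically.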